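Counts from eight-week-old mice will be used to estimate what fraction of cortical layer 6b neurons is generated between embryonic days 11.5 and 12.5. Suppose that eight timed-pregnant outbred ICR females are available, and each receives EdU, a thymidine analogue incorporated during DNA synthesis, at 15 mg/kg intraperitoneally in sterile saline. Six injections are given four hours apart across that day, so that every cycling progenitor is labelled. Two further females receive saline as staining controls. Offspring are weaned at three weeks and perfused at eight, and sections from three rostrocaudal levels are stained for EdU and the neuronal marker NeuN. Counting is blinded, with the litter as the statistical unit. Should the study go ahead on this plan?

Injections four hours apart should catch essentially every cycling progenitor, because S phase at this age lasts roughly that long or longer. Neurons that finished their last round of DNA synthesis before the first injection stay unlabelled, so the start of your window is well defined.

The end is not. Free EdU clears quickly, but incorporated EdU remains in progenitors that keep dividing after day 12.5. Each division halves it, and with cycles of roughly half a day, neurons born on day 13.5 could still carry a quarter or so of a heavy label, which click staining readily detects. Your positive fraction would therefore mean born on or after day 11.5, and would overstate the window by including later layer 6b neurons. Counting only bright nuclei would not cleanly fix this, since starting brightness depends on how much of S phase was exposed.

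The label can also remove the cells it marks. EdU in template DNA causes damage responses and can arrest or kill cells in later cycles, and you are giving 90 mg/kg in total to embryos that must then survive for about nine weeks. You risk losing labelled neurons or whole litters, and saline sections used only to check staining would not reveal that. By contrast, fading in mature neurons is negligible because they no longer divide, and your blinding and litter-level analysis deal with counting bias and relatedness.

I would not run it as written. Split the females between series starting on day 11.5 and day 12.5, and subtract the later labelled fraction from the earlier one. Layer 6b is largely complete soon afterwards, so later-born neurons should appear in both and cancel. Before committing them all, take one litter per schedule through weaning and compare survival and layer 6b neuron density with the saline litters, switching to the better-tolerated BrdU if either falls. I am confident about the overcounting, while toxicity is a serious possibility whose size I cannot predict.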